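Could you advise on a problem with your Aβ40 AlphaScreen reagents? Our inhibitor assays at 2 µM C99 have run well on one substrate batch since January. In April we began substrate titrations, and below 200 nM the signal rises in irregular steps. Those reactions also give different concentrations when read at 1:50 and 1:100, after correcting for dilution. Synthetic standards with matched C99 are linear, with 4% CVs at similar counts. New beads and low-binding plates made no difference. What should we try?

Try a fresh C99 preparation first, used immediately after purification, as the likeliest cause is the age of the January batch. Even at −80°C, stored C99 can work well at 2 µM yet give stepped signals at low substrate, especially after a week or so. The mechanism isn't certain, but Aβ probably aggregates, perhaps with C99, so the beads bridge different molecules and the signal no longer follows dilution. Your standards and bead change argue against a reagent fault, but synthetic standards miss this artifact.

Titrate old and fresh C99 in triplicate from 25 to 200 nM, plus 2 µM, keeping detergent constant. Read each promptly at 1:50, 1:100 and 1:200. Keep matching C99 in the standards, since it competes for the N-terminal antibody above about 5 nM. If only fresh material gives smooth curves and corrected values within about 20%, purify it fresh for each titration. The January batch may still serve for inhibitor assays at 2 µM if those reactions dilute proportionally.

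If the dilutions still disagree, suspect interference from detergent, lipid or membranes, which matching C99 alone would miss. Spike Aβ40 into a complete, inhibitor-blocked reaction and dilute it likewise. If recovery falls outside 80 to 120%, prepare standards in that matrix at each dilution.

Should both checks leave it unexplained, send us the raw counts and buffer compositions, and measure a few reactions by ELISA. Hold off fitting Km until the dilutions agree.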